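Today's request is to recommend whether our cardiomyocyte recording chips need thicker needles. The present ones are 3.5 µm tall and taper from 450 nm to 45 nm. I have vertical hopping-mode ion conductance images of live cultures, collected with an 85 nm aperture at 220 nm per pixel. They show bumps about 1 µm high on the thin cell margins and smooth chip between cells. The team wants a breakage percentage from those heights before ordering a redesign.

A breakage percentage requires that I can see an unbroken needle, and the smooth areas make me doubt that. The walls stand arctan[(450 − 45)/7000], roughly 3°, from vertical. The tips are narrower than the aperture and far below the pixel spacing. The pipette could pass them without reaching its current setpoint. Each bump might therefore be a stump, or membrane around an intact needle whose exposed tip goes undetected. Deconvolution cannot restore something that never stopped the pipette.

I need new scans with the pipette and hopping axis inclined toward the walls. At 33° above the chip, isolated needles require hops exceeding 3.5/sin 33°, about 6.4 µm. Shadows will run about 5.4 µm, so I will turn the sample for a second view. After correcting the slope, I will calculate height as w sin 33° + u cos 33°, taking w back along the pipette and u perpendicular and upward.

Support for this explanation is thin, so I will try an unused chip first and check it afterward by electron microscopy for shape and damage. The redesign should wait.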